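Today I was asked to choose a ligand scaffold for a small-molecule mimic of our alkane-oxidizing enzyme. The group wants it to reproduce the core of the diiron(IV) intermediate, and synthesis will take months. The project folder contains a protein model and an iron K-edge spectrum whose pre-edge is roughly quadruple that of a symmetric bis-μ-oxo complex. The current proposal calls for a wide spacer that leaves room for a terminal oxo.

The spacer commits us to an open core, so what establishes that? I have only an area, which tracks 3d–4p mixing. A closed core with its bridges drawn toward one iron could be just as intense. Support for a fourfold rise that way is thin, just one computed model, but I can test it in our site.

Before ordering anything, I'll model symmetric closed, skewed closed, and open cores in the protein, varying terminal protons and hydrogen bonds. Above all, I need two measurements. EXAFS should distinguish roughly 2.8–3.0 Å between irons, meaning closed, from 3.2 Å upward, meaning open. Mössbauer will show whether the irons are alike. I'll simulate it with both predicted isomer shifts and the experimental quadrupole splitting. One narrow doublet would undermine the skewed core, although two would be inconclusive.

I'll also check calibrated pre-edge shapes, energies, and areas, without letting them substitute for those measurements. If the irons prove distant and similar, I'll approve the wide spacer. If they are close and very different, we need a compact, unsymmetrical scaffold.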